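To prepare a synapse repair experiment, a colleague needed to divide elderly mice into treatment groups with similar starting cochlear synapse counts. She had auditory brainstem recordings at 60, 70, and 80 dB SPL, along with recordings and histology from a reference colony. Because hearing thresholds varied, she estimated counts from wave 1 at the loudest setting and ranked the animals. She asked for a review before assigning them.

Rebuild the ranking from wave 1 amplitude at 60 dB SPL. Although louder tones are meant to sidestep outer hair cell damage, 60 predicts broad, age-related synapse loss better than either 80 or a growth slope, even when thresholds differ. Make sure the weakest ears show a readable peak, fit count = b0 + b1 × amplitude in the reference colony at matching frequencies, and balance the groups on those predictions. Evidence across strains is lacking, so confirm the advantage on reference animals held out from the fit.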